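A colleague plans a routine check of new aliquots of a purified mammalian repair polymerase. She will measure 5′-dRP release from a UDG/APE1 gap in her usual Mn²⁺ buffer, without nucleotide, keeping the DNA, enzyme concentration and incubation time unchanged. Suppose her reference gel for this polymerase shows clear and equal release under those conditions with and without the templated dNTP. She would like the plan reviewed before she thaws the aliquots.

The amount of dRP released from a gap can reflect an enzyme's ability to fill that gap as well as its lyase activity. This is the case for *Bacillus subtilis* LigD on a UDG/APE1 substrate. Its lyase chemistry is independent of metal and nucleotide, but release is undetectable until Mn²⁺ and the templated nucleotide permit synthesis. A nucleotide-free check would wrongly condemn good aliquots of that protein.

For a different gap-filling enzyme, the way to find out is to compare release in Mn²⁺ with and without the matching dNTP, counting any sealed products. Much greater release with the dNTP would show that the simpler assay under-reports it.

Her reference gel is exactly that comparison. Given clear and equal release in both lanes, withholding nucleotide costs her no signal, and she is keeping the conditions to which that conclusion applies.

She should stabilise the remaining dRP with fresh borohydride, run her denaturing gel and compare each aliquot with a polymerase-free lane as usual. The plan is approved as written, without nucleotide.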